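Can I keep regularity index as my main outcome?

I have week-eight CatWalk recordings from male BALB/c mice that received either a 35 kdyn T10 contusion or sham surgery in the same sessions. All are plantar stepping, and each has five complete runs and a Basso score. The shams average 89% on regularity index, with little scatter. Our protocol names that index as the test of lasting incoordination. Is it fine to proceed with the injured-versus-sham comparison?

A hasty analysis would measure the injured mice against an ideal of 100% and credit the contusion with about 11 points that your shams also lack. Your planned comparison avoids that, so go ahead.

The index itself becomes a poor choice when uninjured animals already step irregularly. That happens in A/J mice, whose baseline of about 50% can conceal a mild injury and makes girdle and four-paw support preferable. Your mice are BALB/c, and your shams are consistently close to 90%. That is an ordinary value for the strain and leaves plenty of room for a decline, so there is no reason to replace your outcome.

1. Check the paw labels and retain runs without pauses or turns, applying the same rules to both groups. You need at least three per mouse.

2. Calculate the index for each run as 100 × 4 × number of normal step-sequence patterns / total paw placements. The software normally does this for you.

3. Average the runs for each animal, so that your sample size is the number of mice.

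4. Compare injured and sham means with a two-sided test. Welch's t-test is suitable unless the values are badly skewed. Report the difference in percentage points with its confidence interval.

5. Look at walking speed in both groups, and check that any difference remains when speed is included in the model.

6. Read the result beside the Basso scores. If those show a persistent deficit and the index does not, avoid concluding that the animals recovered, because a gait measure can miss a modest effect.

For supporting outcomes, diagonal support tends to fall and print position tends to increase in injured BALB/c mice. Strain-specific evidence is still sparse, so see whether your own animals follow that pattern, and label both as exploratory if the protocol omitted them. Regularity index stays primary.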